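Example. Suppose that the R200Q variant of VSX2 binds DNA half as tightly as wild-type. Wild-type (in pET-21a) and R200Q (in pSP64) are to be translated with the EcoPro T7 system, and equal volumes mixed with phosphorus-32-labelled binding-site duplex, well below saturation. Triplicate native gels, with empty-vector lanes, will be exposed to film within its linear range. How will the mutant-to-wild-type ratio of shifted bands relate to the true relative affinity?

Well below saturation, a shifted band scales with active protein concentration divided by the dissociation constant. I would therefore expect a ratio of about 0.5, provided equal volumes contain equal amounts of protein. Separate translations can easily differ twofold, which is the whole effect being measured, so I need to ask whether these two templates will behave alike.

EcoPro T7 is an E. coli extract that couples transcription by T7 RNA polymerase to bacterial translation. It is designed for templates with a T7 promoter and a Shine-Dalgarno sequence ahead of the start codon, and pET-21a supplies both. However, pSP64 drives its insert from an SP6 promoter, which neither T7 polymerase nor the E. coli polymerase recognises. It also supplies no bacterial ribosome-binding site for the insert, so any stray transcripts would be translated poorly. Unless those elements were deliberately cloned in with the R200Q sequence, the difference in yield will be far greater than twofold, with little or no mutant protein made.

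Would the controls warn me? The empty-vector lanes would show that the wild-type shift depends on the insert, but a mutant lane that resembled them would simply look like loss of binding. Triplicate gels and linear film would faithfully reproduce that misleading result.

I therefore expect a mutant-to-wild-type ratio near zero, far below the true 0.5, falsely suggesting that R200Q abolishes DNA binding. I would put R200Q into pET-21a with the same junctions and tag as wild-type, measure soluble full-length protein by immunoblot or sulfur-35 methionine labelling, and match the protein inputs, balancing extract volume with empty-vector reaction. The ratio should then approach 0.5.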